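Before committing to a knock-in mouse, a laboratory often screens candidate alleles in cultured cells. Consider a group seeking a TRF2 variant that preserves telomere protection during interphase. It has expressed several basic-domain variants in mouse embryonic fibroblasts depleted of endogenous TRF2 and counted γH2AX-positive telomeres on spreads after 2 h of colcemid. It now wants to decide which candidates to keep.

The customary screen rejects any variant with raised counts, but this can discard exactly the allele being sought. Early metaphase foci represent interphase damage only while mitotic deprotection retains its lag of about four hours. A single TRF2 substitution can apparently shorten the lag, so the entire excess may have arisen in mitosis. Every candidate therefore needs a direct interphase measurement.

1. Grow control cells alongside depleted cells carrying vector, wild-type TRF2 or each variant.
2. From every line, fix untreated cells and prepare spreads after 2 h and 24 h in 100 ng/mL colcemid.
3. Count positive telomeres in 45 interphase nuclei, 15 early spreads and 30 late spreads in each of three biological replicates.
4. Verify that depletion raises nuclear counts and that wild-type TRF2 suppresses them. Otherwise, a variant's normal count is uninformative.
5. Within each assay and replicate, calculate excess = variant mean − wild-type rescue mean. Do not subtract nuclei from spreads, which differ in detection and in resolution of sister telomeres.

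Set aside variants with an interphase excess. Keep those whose nuclei are normal, and record their mitotic behavior. An excess at 2 h in such a variant indicates accelerated mitotic deprotection, and its rise from 2 h to 24 h measures only later accumulation. An excess confined to 24 h means prolonged arrest is still required. Compare that late count with control cells, because overexpressed wild-type TRF2 suppresses the normal arrest response.

Evidence for acceleration is narrow, resting on fixed human fibroblasts with ectopic Ser62 mutants. Human and mouse alleles do not always behave alike, so classify each one in the mouse cells. Unstaged nuclei could also hide a brief late-G2 defect. Since that would affect the choice of allele, score G2 cells and add shorter arrests for the finalists.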